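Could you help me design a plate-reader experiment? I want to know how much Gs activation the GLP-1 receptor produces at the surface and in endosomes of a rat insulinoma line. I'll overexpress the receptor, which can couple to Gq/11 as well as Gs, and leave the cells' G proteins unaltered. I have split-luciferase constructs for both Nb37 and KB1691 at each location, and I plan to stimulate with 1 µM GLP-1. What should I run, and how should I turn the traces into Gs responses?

Above all, run every condition with and without the Gq/11 inhibitor YM-254890. In HEK293 cells overexpressing some receptors that couple to both G proteins, your two sensors can report a Gq/11-dependent signal on top of Gs. Whether that happens with your receptor in insulinoma cells needs checking. If it does, the untreated traces would overstate Gs, and agreement between the sensors would not protect you.

First, lay out inhibitor and control wells for all four combinations of sensor and location. The extra signal can differ between compartments, so a clean surface result cannot clear the endosomes. Include agonist and vehicle wells under each treatment.

Second, pretreat for 30 minutes at 37 °C with 1 µM YM-254890 or 0.1% DMSO. Keep these present throughout the read, including after any buffer change.

Third, include a known Gq/11 response, such as a muscarinic calcium response if your line has one, and confirm that the inhibitor blocks it. Otherwise, matching traces could simply mean that the inhibitor failed.

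Fourth, read every 30 seconds for a 5-minute baseline and for 30 minutes after GLP-1. Divide each well by its own baseline and subtract the corresponding vehicle response. Discard the first 60 seconds after agonist from endosome traces, since surface signal can bleed through then.

Fifth, overlay the complete time courses, because the extra signal can be early and brief. DMSO minus inhibitor gives a working estimate of the Gq/11 component, though it isn't established that the components simply add.

The inhibitor also removes any real effect of Gq/11 on Gs. If your conclusion rests on the signal it removes, repeat in Gαs/olf knockout cells. Survival of that signal shows independence from Gs, while its loss points to crosstalk.

Finally, omit the inhibitor for any condition whose paired traces match. For the rest, report both and use the inhibitor trace as your Gs estimate.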